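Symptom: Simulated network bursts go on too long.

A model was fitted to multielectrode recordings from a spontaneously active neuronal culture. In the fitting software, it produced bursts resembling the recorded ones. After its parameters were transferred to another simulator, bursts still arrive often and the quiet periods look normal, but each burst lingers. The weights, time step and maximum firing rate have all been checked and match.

Likely cause: The model was fitted with negative-binomial counts, and the new simulator draws Poisson counts. For mean λ and shape r, the lost variance is λ²/r, which is tiny at rest and large during bursts. Near the firing ceiling, an unusually high count adds little drive, but several empty bins can break the self-sustaining activity. This appears to be a major way bursts end, even with adaptation present. Poisson sampling makes those gaps scarcer.

What to avoid: Refitting under a Poisson likelihood tends to exchange long bursts for very few bursts, apparently because the resulting couplings no longer support the active state.

Remedy:

1. Look up the original count distribution and r. If you must rebuild the fit, fix r near the mean count separating quiet from bursting, starting at five times the median electrode's mean per bin.
2. Restore the noise, which is the essential repair. Draw g from Gamma(shape r, scale 1/r), then sample Poisson(gλ). This is exactly negative binomial. Every electrode needs its own new g in every bin.
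3. Confirm that λ = λmax/(1 + exp(−H))^γ, with the fitted λmax and γ, where H is bias plus filtered spikes minus adaptation. An exponential substitute is unlikely to burst properly with either sampler.
4. Confirm that adaptation replaces self-history filters and follows c ← c(1 − dt/τ) + S·dt/τ for count S and step dt. There are typically about five timescales τ and gains, shared across electrodes.
5. Simulate with no recorded spikes as input. Compare burst length, size, spacing and electrode recruitment order with the data. Good next-bin prediction cannot confirm the repair.

If the sampler cannot be changed, run both versions in the original software and report their differences. This diagnosis rests on narrow, qualitative evidence, so there is no known correction factor for duration.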